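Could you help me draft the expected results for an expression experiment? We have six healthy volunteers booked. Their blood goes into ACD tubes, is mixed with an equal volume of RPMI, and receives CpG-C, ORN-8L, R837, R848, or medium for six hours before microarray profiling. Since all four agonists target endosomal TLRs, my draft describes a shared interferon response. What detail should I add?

Two of your agonists are oligonucleotides, and you are putting them into whole blood. In this preparation, predict mainly IL-1/NF-κB transcription for CpG-C and ORN-8L, with little or no interferon signature. Reserve the interferon prediction for the small molecules R837 and R848, adding inflammation for R848. Grouping by receptor overlooks chemistry and matrix, and behavior in isolated mononuclear cells (PBMCs) may not carry over.

Support for this is thin and other laboratories' findings vary, so test it before the volunteers arrive. Titrate both oligonucleotides in donor-matched blood and PBMCs. Use R848 to verify interferon production and recombinant IFN-α to verify responsiveness, and check the stocks for endotoxin.

Relative to each person's medium well, calculate the percentage of inflammatory genes (IL1B, IL1A, IL6, TNF, CCL3, NFKBIA) that at least double. Do the same separately for IFIT1, ISG15, MX1, and RSAD2. If an oligonucleotide raises that second set only in PBMCs while the blood controls work, the matrix is the likely explanation.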